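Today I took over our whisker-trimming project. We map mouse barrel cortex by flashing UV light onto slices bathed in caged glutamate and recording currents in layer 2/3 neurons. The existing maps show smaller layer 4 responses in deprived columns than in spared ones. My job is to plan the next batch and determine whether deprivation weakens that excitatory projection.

These currents come only from neurons that actually spike. Each flash also triggers parvalbumin interneurons, which fire first and apparently hold some excitatory cells back, so my smaller responses could reflect stronger inhibition. Blocking GABA-A receptors would invite epileptiform activity. Instead, I'll express halorhodopsin in PV-Cre mice and map each cell with and without 593 nm light, lasting from 7 ms before to 60 ms after the flash. Once I've confirmed that it stops the interneurons firing, I'll compare columns using the silenced maps and report silenced-to-control ratios layer by layer.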